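Three single-letter DNA differences are used to sort one group of *Staphylococcus aureus* into human and livestock types. They identify the livestock lineage of Europe and North America, but miss another in China, so livestock association is undercounted there. A test proven on one branch of a family need not cover the rest.

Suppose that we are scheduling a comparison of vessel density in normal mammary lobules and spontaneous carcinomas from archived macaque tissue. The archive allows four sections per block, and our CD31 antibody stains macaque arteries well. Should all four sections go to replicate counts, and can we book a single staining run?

An antibody proven on arteries is being trusted for every vessel. Like the overlooked lineage, capillaries without its target would vanish from every replicate, giving a precise but inflated tumour-to-normal ratio.

In human breast, most normal lobular capillaries can show CD36 but no detectable CD31 or von Willebrand factor, whereas carcinoma vessels mainly show CD31 alone. Human results vary by laboratory, and in macaques this is only a suspicion. Book two runs, the first as a pilot.

1. Confirm that the CD36 antibody works in macaque, then co-stain both tissues with CD31.
2. Exclude adipocytes and macrophages. Check CD36-only structures for red cells, laminin and continuity with known vessels.
3. Calculate the fraction of vessels that CD31 misses in each tissue.
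4. If it is appreciable, double-stain the replicates and count each validated vessel with either marker once.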